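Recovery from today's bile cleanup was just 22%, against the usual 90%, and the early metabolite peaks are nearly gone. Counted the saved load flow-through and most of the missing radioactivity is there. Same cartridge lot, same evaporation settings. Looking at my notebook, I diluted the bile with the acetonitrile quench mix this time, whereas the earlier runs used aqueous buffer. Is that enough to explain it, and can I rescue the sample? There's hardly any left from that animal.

Yes, that explains it, and the sample should be recoverable. Acetonitrile in the load prevents retention on a reversed-phase cartridge, especially for the polar, early metabolites.

Evaporate the acetonitrile from the flow-through and any radioactive washes under nitrogen at about 30 °C, stopping short of dryness, then dilute with your usual buffer. Alternatively, just dilute to below 5% acetonitrile, ideally 2%, if the volume is manageable.

Try a tenth on a fresh, conditioned cartridge and count what passes through. If it retains, load the rest slowly, saving every fraction. If not, concentrate it, centrifuge and inject directly.

Combine the rescued material with the first eluate in matching proportions before profiling, because each holds a different mix of metabolites. Keep the remaining bile frozen in reserve.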